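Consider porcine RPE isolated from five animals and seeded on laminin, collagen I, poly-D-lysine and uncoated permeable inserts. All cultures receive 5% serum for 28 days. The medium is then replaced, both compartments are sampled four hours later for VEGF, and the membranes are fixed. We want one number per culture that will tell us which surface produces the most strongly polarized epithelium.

Begin with what each compartment contains:

Recovered VEGF = secreted − retained − cleared + net transfer from the other side.

The recovered basal:apical ratio reliably reflects secretion only if the other terms are small or proportionate. A coating lies in the basal path and might increase retention. Slow apical clearance might also build a basal bias that four hours misses. These mechanisms are unproven, but polarized cultures on coatings can give ratios at or below one, favoring uncoated inserts.

We therefore want a signal that never has to cross the coating. BEST1 stays in the cell membrane and is normally basolateral. Stain it in 10 µm frozen cross-sections and image at about 63×.

Summed fluorescence F is approximately k × d × A, where d is marker density, A is signal area and k reflects staining and imaging. Dividing by A removes the difference in area, and comparing sides within one image cancels k:

P = (F_basolateral/A_basolateral) ÷ (F_apical/A_apical).

Thus P above one indicates correct enrichment. Rank surfaces by mean P across animals, using VEGF only as corroboration. Differences within animal variation are ties, to be resolved by resistance, morphology and culture success.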